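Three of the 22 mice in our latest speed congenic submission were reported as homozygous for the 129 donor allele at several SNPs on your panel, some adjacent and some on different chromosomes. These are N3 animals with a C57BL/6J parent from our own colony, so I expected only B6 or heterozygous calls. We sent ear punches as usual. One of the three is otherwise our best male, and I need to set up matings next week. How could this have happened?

My best bet is that the supposed B6 parent also carried 129 alleles, through a misidentified breeder or an unplanned mating. You're right that a pure B6 parent rules out autosomal 129 homozygotes, and adjacent calls suggest an inherited segment. Check whether the three share a parent, and whether their dam was housed with another male or weaned late.

Next likeliest is poor DNA, which can make heterozygous SNPs look homozygous. Low call rates, or 129 homozygous calls scattered within heterozygous stretches, would point that way, and fresh tissue should fix it. Set aside any X-linked calls in males, since a single 129 allele from a carrier mother reads as homozygous.

Send new punches from all three and both parents today, with a known C57BL/6J control, and request results before your mating date. If the calls become heterozygous, use your male. If they persist and the B6 parent carries 129 alleles, replace that breeder and review all its offspring. If they persist and that parent is clean, suspect different parentage or swapped animals.

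Should results run late, pair both him and your best unaffected male with verified or newly purchased B6J females, then choose between litters. Even true 129 homozygosity can be bred out, though it may cost a generation, because every pup will inherit those segments.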